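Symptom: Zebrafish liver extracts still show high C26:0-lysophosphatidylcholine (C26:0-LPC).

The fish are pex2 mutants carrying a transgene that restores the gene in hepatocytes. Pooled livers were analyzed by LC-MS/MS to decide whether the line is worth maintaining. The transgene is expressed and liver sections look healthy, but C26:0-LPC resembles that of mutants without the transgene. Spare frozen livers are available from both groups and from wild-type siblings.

Action: Keep the line while you measure total C26:0 in hydrolyzed spare liver. LPC alone cannot establish failure, because this minor pool depends on phospholipid turnover and possibly on supply from uncorrected tissues. It can stay high while the summed C26:0 pool recovers. Provided the controls differ, calculate (mutant − transgenic) / (mutant − wild type) separately for both assays. A value near one for total C26:0, with healthy histology, supports liver rescue even if LPC scores zero. If both score low, investigate transgene function. This pattern comes from one mouse model, so the paired assays are your check in fish.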